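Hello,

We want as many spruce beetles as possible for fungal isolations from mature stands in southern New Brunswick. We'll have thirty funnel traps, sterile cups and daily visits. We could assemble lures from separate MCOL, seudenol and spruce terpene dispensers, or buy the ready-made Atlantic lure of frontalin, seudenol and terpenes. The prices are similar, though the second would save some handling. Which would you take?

Your options differ in whether they follow convention or the local insects' own chemistry. A compound can become famous as a species' attractant and be carried into every product, although populations vary in what they release. Where product and population diverge, tradition may cost you much of the catch.

Frontalin is the famous compound here, and its presence in both standard spruce beetle lures makes it look indispensable. MCOL, meanwhile, looks like a western speciality. Neither impression holds in New Brunswick, where the convenient option would probably cost you three-quarters or more of the beetles you could have had.

Assemble your own. MCOL, seudenol and spruce terpenes reflect eastern production and catch several times as many there, probably because of that match. Resist adding frontalin as insurance, since that full mixture is untested and other blends containing frontalin do much worse, though it hasn't been shown to be a repellent. As support comes from few places, begin with ten pairs of traps comparing your two options, with positions randomized, terpenes equal and at least 15 m between traps. If the expected advantage appears, put the frontalin-free blend on all thirty.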